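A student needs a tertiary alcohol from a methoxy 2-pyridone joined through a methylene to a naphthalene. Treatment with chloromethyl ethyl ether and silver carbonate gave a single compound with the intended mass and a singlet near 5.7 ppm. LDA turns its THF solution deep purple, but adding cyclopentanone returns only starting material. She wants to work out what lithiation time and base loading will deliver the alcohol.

Work forward from how each observation arises. Attachment at either oxygen or nitrogen adds the same atoms and gives similar singlets, so her spectra fit both. Both isomers form coloured anions, but the N-protected anion can fail to add, presumably through excess stabilisation. With this chloride, silver can give only N-protection. The protection is therefore the first suspect.

Because precedent is limited, she should test this by carbon NMR. Two neighbouring oxygens put the protecting group's methylene near 91 ppm, whereas nitrogen attachment gives 71–78 ppm. If it is the latter, she should protect fresh pyridone using DIPEA in DMF and isolate the O-ether before adjusting the lithiation.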